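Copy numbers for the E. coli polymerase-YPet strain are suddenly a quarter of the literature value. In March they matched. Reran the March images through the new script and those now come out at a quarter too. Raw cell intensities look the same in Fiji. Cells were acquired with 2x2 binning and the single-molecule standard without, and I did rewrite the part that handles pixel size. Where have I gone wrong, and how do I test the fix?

Your new script almost certainly corrects for binning when it shouldn't, or applies pixel area inconsistently. Hardware 2x2 binning sums four pixels, so integrated counts are already comparable with the unbinned standard. Dividing by four, or averaging where you should sum, gives exactly your error.

1. Run one March cell and one standard spot through both scripts, printing pixel count, background, integrated intensity and copy number. Find where the factor of four first appears.
2. Calculate copy number as the background-subtracted cell sum divided by the background-subtracted single-molecule sum, with no pixel-area factor. If your camera averages when binning, multiply the cell sum by four once. Keep any exposure, power and gain corrections.
3. Sum an unbinned image into 2x2 blocks in 32-bit and analyse both versions with their respective pixel sizes. For a summing camera, the copy numbers should agree apart from small mask-edge differences. Fiji's Bin command can average or sum, so check the setting.
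4. Rerun the March set and confirm that it matches the old results cell by cell.

To check the camera itself, image the same beads at both binnings with identical exposure. A binned to unbinned integrated signal ratio near one means it sums, and near a quarter means it averages.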